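Measuring what the protein DPP6 does in cultured mouse neurons involves reducing its production and recording the electrical consequences. An effective knockdown can look inactive at around nine days, yet have a clear effect after fourteen. The neurons probably need to mature, although longer treatment may also contribute.

Tests of whether rats learn to self-administer nicotine can mislead too. Some animals show no preference for the drug lever in early training, but develop one when doses cost more presses, possibly because careless pressing no longer pays. Both assessments close before the subject has shown what it can do.

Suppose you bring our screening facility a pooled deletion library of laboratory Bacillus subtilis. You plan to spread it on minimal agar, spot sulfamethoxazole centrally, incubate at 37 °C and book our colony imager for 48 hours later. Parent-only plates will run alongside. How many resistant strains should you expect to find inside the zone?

Your count would rest on one observation of cells growing under a handicap. Such snapshots lump the delayed together with the incapable. A partly inhibited mutant could be overlooked like the young neuron or the late-discriminating rat, so we would suspect an undercount, perhaps zero. Unlike the rats, it needs no change of task.

In laboratory E. coli, sulfonamide-resistant mutants can take about a week to appear inside the zone, although 48 hours suffices for other drug classes. We cannot assume that timing for Bacillus, or predict your count. Book daily imaging for at least seven days, keeping the parent plates throughout, and treat early empty zones as inconclusive. If there is a lag, library colonies should increasingly outnumber control colonies. Score when that excess levels off.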